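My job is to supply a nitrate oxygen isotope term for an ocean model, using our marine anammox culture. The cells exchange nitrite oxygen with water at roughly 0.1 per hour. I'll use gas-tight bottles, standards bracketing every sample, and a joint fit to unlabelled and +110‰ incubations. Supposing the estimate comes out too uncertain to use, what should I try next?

I'd normally question calibration at such heavy values, but the bracketing standards answer that.

More replicates are tempting, yet I'd still be forcing one number and one description of a side reaction onto very different conditions. If the description is faulty, the number has to stretch to cover it. I remember that spectral fits undercount flavin radicals when they assume an unchanged spectrum and a partner protein dims it, possibly by shielding the flavin. Repeating those spectra wouldn't help.

My equivalent of that spectrum is the exchange equation. The combined nitrate term can decline by several per mil as the label rises, probably from exchange that the equation overlooks, though only one culture supports this. Extra replicates could just tighten my interval around a biased compromise.

So I'd spend the bottles on +25 and +55‰ waters alongside the extremes, three of each, sharing biomass across levels. I'd fit them separately and plot the term against water δ¹⁸O, pooling only without a trend. Given a trend, the modellers get the near-natural estimate, not guaranteed unbiased, and the full range for sensitivity tests.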